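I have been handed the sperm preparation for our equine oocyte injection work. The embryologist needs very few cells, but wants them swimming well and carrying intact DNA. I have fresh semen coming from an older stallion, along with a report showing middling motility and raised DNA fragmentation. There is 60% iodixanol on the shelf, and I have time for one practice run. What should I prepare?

My first instinct is to catch the sperm between 20% and 40%. But dead and fragmented cells float on 40% too, so I would be handing those over with the rest. That layer is just a floor. What I need is 30%, or 1.163 g/ml, where most intact sperm go up and damaged ones go down.

So I will dilute gel-free semen with equal warm extender, then mix that with equal stock. I will pipette 2 ml of 40%, 2 ml of my 30% mixture and 2 ml of 20%, and spin at room temperature for 20 minutes at 1,000 × g. My cells should be at the 20%/30% interface. The surface band comes off first, because it is mostly malformed even when its DNA looks good.

Since numbers hardly matter, I will also try a tube topped with 25%, trading yield for motility.

The evidence is slim, and I cannot promise better embryos. On the practice run, I will check each band's fragmentation, viability, motility and morphology against the input.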